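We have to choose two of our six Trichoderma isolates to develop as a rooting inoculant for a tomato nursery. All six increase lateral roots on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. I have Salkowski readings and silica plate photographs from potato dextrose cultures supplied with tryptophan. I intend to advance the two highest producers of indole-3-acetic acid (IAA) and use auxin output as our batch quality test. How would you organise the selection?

Retest all six isolates in your plant medium, side by side with potato dextrose broth, before ranking anything. A strong producer in broth can give no detectable IAA or auxin activity in dilute MS, even with abundant tryptophan, and still promote branching. Your ranking and quality test could therefore track something unrelated to rooting. Close relatives can differ, so skip none.

Grow each isolate for 48 hours in broth and in your MS recipe without agar. Divide the mycelium into fresh portions of the same medium, with or without 10 mM tryptophan, for another 48 hours. Include uninoculated flasks, plus medium spiked with IAA to check recovery.

Adjust 30 mL of each filtrate to pH 3 and extract in the dark with 15 mL of ethyl acetate. Dry the extract and take it up in 50 µL. Load 5 µL on silica next to indole standards and develop in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3), then heat at 90°C for seven minutes.

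Call a spot probable IAA only if it has the standard's position and colour and grows stronger with tryptophan. Other metabolites can run at that height, and your bulk Salkowski readings include other indoles.

Next, give Arabidopsis DR5::GUS reporter seedlings each extract for 24 hours, and compare leaf and root staining against solvent and IAA controls. Use extracts, because live fungus can suppress the root tip signal while increasing branching.

If only broth extracts are positive, you have no basis yet for an auxin quality test. These qualitative assays can miss traces, which need mass spectrometry, and roots might induce production. Look for volatile effects on divided plates too, controlling for carbon dioxide.

Finally, choose your pair by tomato performance in the nursery's soil, since an isolate that helps on agar can severely stunt potted plants.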